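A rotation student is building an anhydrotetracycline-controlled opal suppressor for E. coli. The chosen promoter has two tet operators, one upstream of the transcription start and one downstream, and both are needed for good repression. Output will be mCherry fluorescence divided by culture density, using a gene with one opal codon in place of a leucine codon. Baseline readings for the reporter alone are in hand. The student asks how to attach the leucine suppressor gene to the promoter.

Put a hammerhead ribozyme between the downstream operator and the tRNA, arranged to cut immediately before the tRNA's first nucleotide. The reason follows from how red signal arises. Roughly,

active suppressor = transcripts made × fraction matured into usable tRNA.

Inducer raises the first factor. However, each transcript starts with a copy of the downstream operator, and such an extension can drive the second factor toward zero despite the cell's RNase P. A direct fusion may thus stay dark however strongly it is induced.

Deleting the operator would sacrifice repression, so restore maturation instead. A hammerhead cuts even with extra RNA ahead of it. Design its 5′ arm to pair with the first several tRNA bases. Anything between the cut and the tRNA would stay attached, so allow no linker or restriction scar. Add a processable trailer and a terminator afterward.

Generality beyond a single promoter and tRNA is unknown, and substituting a natural leader has not been tested. Measure direct, active-ribozyme and dead-ribozyme versions with and without inducer, and verify the reporter using a constitutive suppressor.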